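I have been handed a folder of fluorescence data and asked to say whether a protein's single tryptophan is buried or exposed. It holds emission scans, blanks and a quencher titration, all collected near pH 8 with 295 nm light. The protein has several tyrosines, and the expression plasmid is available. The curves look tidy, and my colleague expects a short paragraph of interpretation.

These curves arise when everything that absorbs the exciting light and fluoresces adds its emission to one total. Neutral tyrosine drops out at 295 nm, but tyrosinate does not, and its 340-345 nm band resembles partly exposed tryptophan.

Could I have much of it? The ionized fraction is 1/(1 + 10^(pKa − pH)). Free tyrosine's pKa of 10.5 gives about 0.3%, but a protein can lower it to 8, giving half. My blanks contain no protein, so they tell me nothing about this, and tidy curves can hide two emitters.

I therefore need the tryptophan replaced and that variant scanned at the same concentration, pH and settings. If it is dark, I can write the usual paragraph.

If it emits, I will titrate its 295 nm absorbance against pH beside free tyrosine. That is only suggestive evidence for tyrosinate, so I will also check purity and folding. Then I will label the site with 7-azatryptophan and remeasure at 310 nm excitation and 380 nm emission, once I know that activity survives and unlabelled protein gives no band.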